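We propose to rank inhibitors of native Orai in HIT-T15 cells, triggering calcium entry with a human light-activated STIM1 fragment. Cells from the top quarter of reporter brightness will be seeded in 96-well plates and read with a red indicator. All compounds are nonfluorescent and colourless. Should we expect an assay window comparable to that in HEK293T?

Review: Optical interference is the customary concern, but these compounds neither absorb visible light nor fluoresce.

My reservation is that the design maximizes a trigger whose effector stays at its natural level. Such a system can have a best dose, beyond which further trigger is wasted or detrimental. Here the sort favours cells rich in actuator without providing more Orai. I would expect a narrow window, in which partial inhibitors could be lost in noise.

Although HEK293T cells respond almost without exception, HIT-T15 cells give smaller calcium rises at high actuator levels, probably because actuator and channel are mismatched in amount. Co-expressing Orai1 largely cures this, but would defeat your aim of studying native channels.

Please titrate the actuator instead. Image unsorted cells down to the barely positive, counting nonresponders, and plot both resting calcium and the fractional rise near 100 seconds against brightness. Set the sorting gate around the range with a low baseline and the largest response, and use that gate for every plate.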